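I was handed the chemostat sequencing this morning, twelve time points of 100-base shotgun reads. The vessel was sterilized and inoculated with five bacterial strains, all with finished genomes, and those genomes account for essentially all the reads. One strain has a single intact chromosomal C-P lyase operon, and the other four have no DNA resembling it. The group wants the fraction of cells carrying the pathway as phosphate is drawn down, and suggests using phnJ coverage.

My first question is whether anything else in this vessel could be counted as phnJ. In seawater or soil, I would assume so. Translated short reads from countless unknown proteins get a chance to match the marker, and when true carriers are rare, the estimate can come out severalfold too high or trend the wrong way. There I would count phnI and phnM too, and require agreement in level, taxonomy and direction.

Here, five known genomes explain the reads, and four contain nothing like the operon. The pool of unknown proteins that would supply false hits does not exist. I also know that the one phnJ belongs to a complete pathway. The suggested marker is fine, and I will use it.

My steps are as follows.

1. I will trim the reads and map them as nucleotides to all five genomes together, with our usual mapping quality filter.

2. For each time point, I will divide the reads assigned to phnJ by its length. There is one copy per carrier genome, so no further correction is needed.

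3. For each of several universal single-copy genes, I will divide reads by gene length in each strain and sum over the five strains. The mean of those sums represents the whole population.

4. I will divide the phnJ value by that mean to get the carrier fraction.

5. I will plot the twelve fractions against phosphate concentration, with error bars reflecting read counts and the spread among the single-copy genes. Points with few phnJ reads will have wide bars.

If the fraction climbs by more than that uncertainty, I will read it at face value as the carrier strain gaining ground. The caption will say that the plot shows possession of the pathway, because DNA counts cannot tell us when the operon is switched on.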